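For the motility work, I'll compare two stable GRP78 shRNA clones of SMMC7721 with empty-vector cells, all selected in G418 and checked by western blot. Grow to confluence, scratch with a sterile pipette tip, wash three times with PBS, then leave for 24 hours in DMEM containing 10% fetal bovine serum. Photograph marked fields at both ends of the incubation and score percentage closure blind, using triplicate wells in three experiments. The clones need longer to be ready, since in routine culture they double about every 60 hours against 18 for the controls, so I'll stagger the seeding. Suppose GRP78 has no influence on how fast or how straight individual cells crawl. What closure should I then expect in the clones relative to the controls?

The doubling times matter here, because 10% serum lets cells divide throughout the assay. In 24 hours, controls could multiply roughly 2.5-fold and clones only 1.3-fold. Crowding will reduce both figures, but cells near the scratch are free to divide and help fill it. Staggered seeding only matches the starting confluence.

Expect less closure in the clones even with identical crawling, unless the gap is narrow enough for both to close completely. That deficit could easily be mistaken for impaired motility. Block division in all groups with a mitomycin C pretreatment checked for toxicity, shorten the incubation, or track individual cells by time-lapse. With division blocked, closure should be similar.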